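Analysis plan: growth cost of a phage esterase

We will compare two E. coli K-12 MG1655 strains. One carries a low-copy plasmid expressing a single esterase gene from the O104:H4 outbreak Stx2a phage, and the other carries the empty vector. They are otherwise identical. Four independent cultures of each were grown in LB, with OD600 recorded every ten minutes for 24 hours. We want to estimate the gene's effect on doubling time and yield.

We will fit doubling times to blank-corrected exponential readings and compare 24-hour yields, reporting differences with confidence intervals across independent cultures.

Final OD would mislead if the strain carried the whole outbreak prophage or a close relative. Those lysogens can grow normally in plain LB, then fall to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. They need full-curve inspection and phage-to-chromosome qPCR before any metabolic interpretation. Our strain received only an esterase gene, so it has no such prophage to induce. The standard yield comparison applies.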